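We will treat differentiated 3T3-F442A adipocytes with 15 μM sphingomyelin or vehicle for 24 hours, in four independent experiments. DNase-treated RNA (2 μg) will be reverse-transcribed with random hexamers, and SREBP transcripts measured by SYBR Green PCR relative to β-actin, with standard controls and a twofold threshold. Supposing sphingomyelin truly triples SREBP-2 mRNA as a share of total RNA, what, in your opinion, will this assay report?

The assay should report a roughly threefold increase in SREBP-2 mRNA, clearing the twofold threshold.

With equal RNA input and efficient amplification, SREBP-2 will appear about 1.6 cycles earlier in treated samples, which four independent experiments should readily resolve. DNase treatment limits genomic background, and random priming treats both groups alike.

The result depends on β-actin, which would have to rise by about half as a share of total RNA to pull the ratio down to twofold. Actin expression changes markedly during adipocyte differentiation, but both groups are already differentiated, and there is no particular reason to expect such a shift from this 24-hour treatment. SREBP-2 should be scored as upregulated.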